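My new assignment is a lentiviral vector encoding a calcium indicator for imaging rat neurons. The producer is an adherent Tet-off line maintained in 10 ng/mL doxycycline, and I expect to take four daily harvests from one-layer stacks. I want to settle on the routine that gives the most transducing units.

I would normally rinse at induction without thinking. However, that makes yields poorer and less steady in stacks of pooled GPRTG WAS producers grown with serum and 1 ng/mL doxycycline. My line and transgene differ, and I use ten times the drug, so I can't count on the same outcome. I will induce three stacks with a rinse and three by draining and refilling, measuring titer and detached cells daily. The rinse stays only if its stacks have delivered more total transducing units by the fourth harvest.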